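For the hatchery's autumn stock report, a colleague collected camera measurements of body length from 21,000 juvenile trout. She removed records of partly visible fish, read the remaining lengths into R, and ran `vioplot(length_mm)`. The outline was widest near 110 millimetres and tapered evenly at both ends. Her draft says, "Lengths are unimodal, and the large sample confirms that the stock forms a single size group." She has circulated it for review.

The call to `vioplot` leaves the smoothing at its default, and that outline is the only evidence offered. At this setting, two equally common size groups about 2.5 within-group standard deviations (SD) apart can appear as one bulge. Smoothing spreads each peak into the trough between them, and measuring tens of thousands of fish does not ensure that the trough survives. The conclusion may be correct, but it is not yet supported.

The essential revision is to run `diptest::dip.test(length_mm)`, which does not depend on a plotting bandwidth. She should first confirm that the camera has not rounded lengths into coarse classes, as this can distort the result. A low p-value would be evidence against her claim despite the even outline. She should also replace the figure with `DataVisualizations::MDplot` and see whether `geom_violin` or a narrow-binned histogram agrees with it.

To interpret the shape, she should lay a normal curve over the data, using the median for its mean and the interquartile range divided by 1.349 for its SD. A plateau or shoulders would raise the possibility of mixed groups without settling it. Quantiles, the shortest and longest lengths, and D'Agostino's skewness test will help her verify tails and asymmetry. Small bumps deserve little trust, even in the replacement plot.

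She then needs a detection limit. At her retained sample size, she should simulate a single group and pairs of groups 2 to 3 SD apart, plot them identically, and repeat the test about 100 times for each case. A minority of fast growers would probably need a wider separation than equal groups would.

The revised report should identify both test and plot. Negative checks would support "no evidence of multimodality", with that limit attached. "A single size group" should go in either case, since equal Gaussian groups within 2 SD of each other share one peak.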